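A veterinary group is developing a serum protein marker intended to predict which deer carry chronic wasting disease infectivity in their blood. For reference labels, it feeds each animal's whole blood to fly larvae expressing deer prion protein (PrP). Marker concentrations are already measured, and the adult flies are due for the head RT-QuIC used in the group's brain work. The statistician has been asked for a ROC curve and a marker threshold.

These labels arise through a chain in which larvae eat the sample, PrP-dependent damage develops, and an assay reports some consequence. After infected brain, the consequences include detectable seeding. After infected blood, flies climb worse and die sooner while seeding stays undetectable. RT-QuIC would thus label infected donors negative, and the marker's correct detections would be counted as false positives.

The label must instead come from the damage. Test climbing repeatedly and fit a slope against age for every vial. Within each fly genotype, calculate D = mean sample slope − mean slope with matched uninfected blood. This subtraction removes normal ageing and ordinary effects of blood. General toxicity would also lower D in non-PrP flies carrying the same driver, so a presumptive positive requires D significantly below zero in PrP flies alone. Shortened survival strengthens it. Include blood from a confirmed case, and repeat if it fails or both genotypes are harmed.

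These labels have unknown field accuracy. Check a fixed rule on blinded known donors and confirm positives in donor material before drawing the curve.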